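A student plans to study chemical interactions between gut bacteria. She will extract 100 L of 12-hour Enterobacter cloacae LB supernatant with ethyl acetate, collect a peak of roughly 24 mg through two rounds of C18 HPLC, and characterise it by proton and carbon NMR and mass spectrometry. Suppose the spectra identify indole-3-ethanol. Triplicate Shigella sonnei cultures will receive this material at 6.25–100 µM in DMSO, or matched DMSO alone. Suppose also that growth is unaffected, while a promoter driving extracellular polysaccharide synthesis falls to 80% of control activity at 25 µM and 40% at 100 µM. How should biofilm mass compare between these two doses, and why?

Extracellular polysaccharide helps cells stick together and builds the biofilm matrix, so making less of it should reduce the biomass retained on a surface. Promoter activity falls by 20% at 25 µM and by 60% at 100 µM. Growth is unchanged and DMSO is matched, so neither general toxicity nor solvent explains the difference.

Could something co-purified from the supernatant be responsible? After two HPLC separations, with ample material for NMR, an unnoticed impurity would probably amount to a few percent at most and would need to be far more potent than the main compound. Nothing here suggests one, and its dose would also rise fourfold between these treatments, leaving the predicted direction unchanged.

Biofilm mass need not follow transcription proportionally, because adhesins and other matrix components also contribute, so the 80% and 40% values cannot be read as exact biomass figures. Biofilm mass should be lower at 100 µM than at 25 µM, with 25 µM only modestly below control, because the higher dose suppresses matrix polysaccharide synthesis more strongly.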